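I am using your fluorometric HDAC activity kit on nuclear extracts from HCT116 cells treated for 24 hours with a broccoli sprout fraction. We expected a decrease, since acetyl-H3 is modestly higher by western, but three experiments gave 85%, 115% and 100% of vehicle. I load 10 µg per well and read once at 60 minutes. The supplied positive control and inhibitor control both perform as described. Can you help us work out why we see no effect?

The likeliest explanation is that the inhibitor is lost while you prepare the nuclei. HDAC inhibition by broccoli sprouts is attributed mainly to sulforaphane metabolites, which are thought to bind reversibly, so washing and dilution can restore activity even if it was inhibited in the cells. Your controls show that the kit chemistry works, but results spanning 85 to 115% could also conceal a modest decrease.

First, check that the assay is linear, because 10 µg for 60 minutes may be near a plateau. Run 1, 2.5, 5 and 10 µg of vehicle extract, stopping separate wells with developer at 15, 30 and 60 minutes. Choose conditions where signal is proportional to both protein and time. Then reassay your samples in triplicate on one plate, using freshly thawed aliquots and subtracting matched wells containing extract plus 1 µM trichostatin A. If a decrease appears, the assay conditions were hiding it.

To test for washout, treat cells with a reversible inhibitor such as 5 mM sodium butyrate and process them identically. A strong rise in acetyl-H3 with little change in extract activity would show that your preparation loses this kind of inhibition. Adding the sprout fraction directly to extract is less informative, since the active metabolites form in cells.

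For the next experiment, I would use a cell-permeable HDAC substrate in live cells with the treatment still present. Try two or three doses at 6 and 24 hours, normalise to viable cell number, and include cell-free wells containing the fraction to check for signal interference. Alongside this, quantify acetyl-H3 against total H3 and blot for HDAC3, which sulforaphane can deplete in HCT116 cells without necessarily changing total activity much.

If live-cell activity is also unchanged, the fraction may have little overall HDAC effect at that dose. Check its sulforaphane content, because preparations made without active myrosinase can contain mostly the inactive precursor, glucoraphanin.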